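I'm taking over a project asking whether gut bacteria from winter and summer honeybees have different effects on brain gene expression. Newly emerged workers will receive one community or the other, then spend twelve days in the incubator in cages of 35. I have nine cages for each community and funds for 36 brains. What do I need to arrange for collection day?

Each transcriptome will reflect the bee's state as well as her bacteria. Within eight days, caged age-mates sort into nurse-like and forager-like workers without ever seeing daylight. For every brain gene differing by microbiota, roughly ten differ by state, so a shared birthday isn't enough.

I'll sample every cage at random and compare surface hydrocarbons with those of hive nurses and foragers. If I find a mixture, I'll try labeling bees first and giving each community equal shares. With the advantage still uncertain, I'm starting with a handful of brains.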